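A lung specialist would expect a reference pooled across ancestry groups to fall between the separate references. In very old adults, it can exceed them all. The probable reason is that the groups contribute different shares at different ages, which bends the fitted age curve.

A chemist might equally trust any piece of the plasma zone on a blood-separating strip. Yet pieces nearest the red cells yield more protein, for unknown reasons, so moving the cut changes the result. Both readings depend on which part is represented.

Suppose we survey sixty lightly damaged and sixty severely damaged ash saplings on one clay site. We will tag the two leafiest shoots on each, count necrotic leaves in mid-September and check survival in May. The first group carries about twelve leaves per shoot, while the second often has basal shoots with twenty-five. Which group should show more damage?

One rule draws different material from each group, so the scores will partly describe that selection.

| Role | Lung reference | Strip | Ash |
|---|---|---|---|
| Intended comparison | Ages | Blood samples | Crown classes |
| What also varies | Ancestry mix | Cut position | Shoot type |

The severely damaged trees may well score as healthier. That direction comes from limited field evidence and could not be deduced from the table: very vigorous shoots above 20 leaves, typically collar sprouts, can have much less necrosis and spring mortality. The cause is unknown.

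Report those shoots as a separate class, and compare the groups using two ordinary branch terminals per sapling. Among these, expect similar leaf necrosis, but roughly four times the odds of shoot death on trees with dieback as on healthy-looking ones.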